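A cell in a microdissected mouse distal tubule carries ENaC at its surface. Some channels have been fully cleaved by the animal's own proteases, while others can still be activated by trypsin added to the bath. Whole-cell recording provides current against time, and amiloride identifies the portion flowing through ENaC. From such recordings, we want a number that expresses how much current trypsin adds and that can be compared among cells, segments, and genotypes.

Begin with what the amplifier sees, which is ENaC current plus background. Subtracting the current in 4 µM amiloride from the unblocked current just before reapplication isolates the ENaC part, ΔI. Since this changes over time, repeat the block and complete washout every two minutes.

With trypsin added at time zero, describe a cell as

ΔI(t) = B × [1 + d(t) + a(t)].

Here B is baseline current, d is spontaneous fractional change, and a is the extra change due to trypsin. We want a.

First, remove B. Record two baseline cycles and divide by the second, at −1 minute. Protect that reference from premature cleavage with 2 µg/ml soybean trypsin inhibitor in all trypsin-free solutions. The ratio equals 1 + d + a. In the late connecting tubule and early collecting duct, d grows steadily, so a simple before-and-after ratio credits trypsin with too much.

Second, choose t. With 20 µg/ml trypsin in both solutions, the response usually peaks within 3–5 minutes and then shrinks, probably because channels are degraded. There is thus no dependable plateau. Waiting reduces a while increasing d, and choosing t cell by cell gives each a different amount of drift. Fix t at +3 minutes:

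R = ΔI(+3)/ΔI(−1).

Third, remove d. Separate cells given a mock exchange on the same schedule have a = 0, so their mean R estimates 1 + d. Therefore,

a(+3) ≈ R(treated cell) − mean R(mock cells).

Drift may differ by segment and genotype, so each combination needs its own controls and analysis.

Finally, cycle beyond five minutes and plot both groups together. Activation should appear as a fast departure from the slow control trend. Report absolute currents too, because dividing by a small B magnifies noise.

The result describes activatable current and does not count uncleaved channels. The timings rest on one laboratory's work, without direct testing against plateau readings, so locate the peak in pilots before fixing one time for all groups.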